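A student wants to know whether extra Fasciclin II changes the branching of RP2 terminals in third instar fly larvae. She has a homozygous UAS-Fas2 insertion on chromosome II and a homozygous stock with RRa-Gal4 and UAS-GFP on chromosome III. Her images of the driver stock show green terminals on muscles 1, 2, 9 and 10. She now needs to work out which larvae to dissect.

Most people would mate the two stocks and expect the offspring to resemble those images. Following the chromosomes shows why that can fail.

1. Write D for the driver-reporter chromosome and U for UAS-Fas2. The imaged animals were D/D, but the offspring are all U/+; D/+.
2. Halving the dosage leaves aCC visible on muscle 1, while third instar RP2 typically falls below detection. Muscles 2, 9 and 10 keep their HRP staining but lose GFP.
3. Both driver and reporter were halved, so some Gal4 activity may remain. Still, normal branching would say little about what Fasciclin II does in RP2.
4. Restoring two copies requires D from each parent. She should therefore build U/U; D/D with double balancers, cross it to D/D, and dissect U/+; D/D larvae.
5. Dosage determines which branches are visible, so controls must also be D/D.

Step 2 rests on qualitative observations that not every lab shares. She should check it by staining both dosages for GFP and HRP under her own conditions, and confirm raised Fasciclin II in RP2 before measuring branches.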